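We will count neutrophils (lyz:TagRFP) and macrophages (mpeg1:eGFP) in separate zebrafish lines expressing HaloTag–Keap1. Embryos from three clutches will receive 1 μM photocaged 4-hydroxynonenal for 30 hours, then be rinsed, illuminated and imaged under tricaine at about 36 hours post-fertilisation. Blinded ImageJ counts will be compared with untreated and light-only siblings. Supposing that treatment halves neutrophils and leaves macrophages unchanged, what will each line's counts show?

Were these counts to mislead you despite normal sibling controls, the step to suspect would be equating each reporter with one cell type. Both populations arise from early myeloid precursors, and separate lines cannot reveal cells that express both markers.

For neutrophil loss to look like macrophage loss, though, neutrophils would have to form a substantial share of the mpeg1-positive cells. Even if they made up 10%, halving them would lower the green count by only 5%. A 25% fall would require half of the green cells to be neutrophils, which is implausible for a reporter that predominantly marks macrophages at this age. Overlap in the other direction is more credible, since lyz can label some early macrophages before becoming more neutrophil-restricted by about two days. If, for illustration, 10–20% of red cells were unaffected macrophages, a true halving would appear as a 40–45% fall. That softens the effect without changing its interpretation.

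Another possibility is that TagRFP persists in dying neutrophils or in macrophages that have eaten them, so that lost cells are still counted. To hide the effect, most of those cells would have to remain as convincing cell-sized objects. Fragments and phagosomes are generally smaller than intact neutrophils, so consistent size and shape criteria should keep this error modest.

Given the effect you suppose, treated lyz:TagRFP embryos should have roughly half as many labelled cells as their untreated and light-only siblings, perhaps slightly more than half. The mpeg1:eGFP counts should be about the same in all three groups. The two lines should therefore correctly show a selective loss of neutrophils.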